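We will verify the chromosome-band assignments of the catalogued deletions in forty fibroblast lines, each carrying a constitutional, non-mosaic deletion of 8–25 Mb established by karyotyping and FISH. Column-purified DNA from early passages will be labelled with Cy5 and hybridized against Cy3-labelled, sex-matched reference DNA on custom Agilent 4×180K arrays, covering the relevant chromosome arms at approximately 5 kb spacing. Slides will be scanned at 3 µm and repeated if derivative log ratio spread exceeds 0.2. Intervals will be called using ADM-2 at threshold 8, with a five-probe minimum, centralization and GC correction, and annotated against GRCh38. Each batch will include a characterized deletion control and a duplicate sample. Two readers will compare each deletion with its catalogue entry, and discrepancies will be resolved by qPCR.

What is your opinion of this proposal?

These deletions are very large relative to the resolution of your arrays. At 5 kb spacing, each should span roughly 1,600 to 5,000 probes, with an ideal log2 ratio of minus one for a non-mosaic, single-copy loss. Even with some signal compression, that stands well clear of your noise limit. A five-probe minimum may admit small incidental variants, but they would hardly be confused with the catalogued deletions.

Among the reagents, Cy5 is the most vulnerable because ozone degrades it during drying and scanning. Since it labels your test DNA, fading could resemble loss. However, fading follows the slide surface rather than a contiguous chromosome interval, and normalization, the spread limit and the deletion control should correct or expose it. Column purification shears DNA and can leave salts that impair labelling, but the protocol fragments DNA anyway, and poor labelling should show up as noise. GC content and replication timing can introduce waves, although these are much shallower than a true deletion and partly removed by your correction.

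Centralization could mislead on a targeted array if deleted probes dominated the design. Here, 180,000 probes at that spacing represent roughly 900 Mb, so even the largest deletion affects only about three percent, leaving an ample normal baseline. Culture could introduce additional changes, but early passages limit this, and a constitutional deletion is unlikely to disappear. Repeats may blur an endpoint, though usually by less than a chromosome band. Finally, microscopic bands and GRCh38 band coordinates correspond only approximately, so some neighbouring-band disagreements are likely. Those would be useful refinements, and qPCR can establish whether the disputed sequence is present.

I would go ahead as planned. I am confident that the risk of a misleading band assignment is low, because the expected signals are large, the baseline is well supported, and your existing checks address the plausible technical failures.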